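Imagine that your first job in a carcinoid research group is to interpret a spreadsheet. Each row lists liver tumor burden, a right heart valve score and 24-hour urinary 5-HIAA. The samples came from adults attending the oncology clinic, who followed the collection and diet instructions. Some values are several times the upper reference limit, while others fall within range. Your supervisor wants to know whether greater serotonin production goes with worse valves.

Go ahead with the 5-HIAA column: plot daily excretion against valve score and calculate a rank correlation. When would you hesitate? You would if the rows were tumor-bearing mice, because their valves can thicken while that metabolite hardly changes. Then you would turn to log(serotonin/creatinine) in a day's urine, checking it alongside 5-HIAA because the mouse findings differ among labs. But look at who supplied these samples. They are people, and in people 5-HIAA is the established measure of serotonin overproduction. You can read it in the ordinary way.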